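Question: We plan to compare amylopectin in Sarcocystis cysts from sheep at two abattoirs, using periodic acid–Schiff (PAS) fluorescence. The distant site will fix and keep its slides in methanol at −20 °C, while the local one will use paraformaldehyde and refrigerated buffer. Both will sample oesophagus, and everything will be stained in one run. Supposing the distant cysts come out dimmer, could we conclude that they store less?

Best answer: Most people would ask about variation between batches of Schiff reagent, but your single staining run takes care of that.

Look instead at how each group gets its own preservation method. A stain reports on a specimen after everything that has been done to it, so when origin and handling change together, a difference in signal could belong to either.

In your design, every distant cyst is also a methanol cyst. In the related parasite Toxoplasma, cysts fixed and stored in cold methanol give weaker PAS fluorescence than those fixed in paraformaldehyde and kept in buffer. Trends within a method persist, but the evidence is qualitative and the cause is unknown, so there is no correction factor. If Sarcocystis behaves similarly, which is only a suspicion, you would get your supposed result even from identical reserves, and might credit it to the flock or its pasture.

To settle that, divide one local preparation between the two procedures, then stain and image the halves together. A dimmer methanol half would show that handling alone can open a gap. For the survey itself, don't let fear of leaching keep you on alcohol, because amylopectin granules, unlike glycogen, are insoluble in water. Never pool intensities across the methods. Have both abattoirs fix for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), and keep the slides in PBS at 4 °C, in transit too, for similar lengths of time.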